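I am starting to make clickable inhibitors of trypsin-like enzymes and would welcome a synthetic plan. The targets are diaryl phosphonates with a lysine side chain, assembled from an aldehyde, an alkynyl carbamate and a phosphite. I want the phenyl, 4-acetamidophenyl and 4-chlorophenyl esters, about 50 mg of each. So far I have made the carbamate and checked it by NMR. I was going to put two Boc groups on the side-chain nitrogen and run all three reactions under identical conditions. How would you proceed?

Carry the side-chain nitrogen as an azide, using 5-azidopentanal. Mono-Boc aminopentanal cyclises, and adding a second Boc still leaves you with 5% or less in this Lewis acid-catalysed condensation. The azide should give around 60–70%. Avoid phthalimide too, since hydrazine can cleave your esters.

Heat 5-bromopentan-1-ol with aqueous sodium azide at 80 °C for 18 hours. Extract into ether and wash away inorganic azide before any contact with dichloromethane, acid or copper. Because of the explosion risk, keep batches small, use a shield and never distil. Oxidise with Dess-Martin periodinane in dichloromethane for 4 hours, from 0 °C to room temperature.

Condense for 16 hours at room temperature without added reductants. Choose copper(II) triflate in dichloromethane for the phenyl ester, and boron trifluoride etherate in acetonitrile for the acetamidophenyl ester. The chlorophenyl ester is an extrapolation, so screen catalysts and solvents for it.

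Finally, stir with polymer-supported triphenylphosphine in THF containing water for about 72 hours, then filter. Confirm azide loss by infrared, and intact alkyne and esters by NMR and mass spectrometry. These yields rest on few examples, so pilot everything before scaling.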